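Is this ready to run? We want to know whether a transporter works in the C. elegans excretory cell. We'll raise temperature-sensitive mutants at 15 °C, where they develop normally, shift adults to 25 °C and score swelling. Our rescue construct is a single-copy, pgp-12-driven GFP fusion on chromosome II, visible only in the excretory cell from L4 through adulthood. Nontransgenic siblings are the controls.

You're letting a promoter tell you where a gene works. That misleads when the work happens at a stage where other cells also use the promoter. Retinal researchers meet this when a neuronal stain also labels glia migrating from injured tissue, inflating apparent axon growth. Indeed, pgp-12 is active in other embryonic tissues, so it couldn't establish autonomy for a defect present at hatching.

Your mutants, however, lose function only as adults, and you know where the rescuing protein is throughout that period. Go ahead as planned. Shift both groups together, compare swelling, and read rescue as showing that transporter in the adult excretory cell is sufficient.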